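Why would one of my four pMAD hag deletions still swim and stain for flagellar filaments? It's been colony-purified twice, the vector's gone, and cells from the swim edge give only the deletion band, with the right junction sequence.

My bet is that it still has an intact hag somewhere, from a duplication or rearrangement during integration and excision. Filaments mean it is making flagellin, and in B. subtilis an ordinary suppressor won't replace Hag. Your PCR proves that a correct deletion allele exists, but it would miss a copy lacking either primer site, and a short product can outcompete a longer one.

Run a PCR with both primers inside the deleted sequence, using the swimmer, the parent, a nonmotile sibling and a water control. A band from only the swimmer and parent means hag sequence is still there. Parental contamination is unlikely after two purifications, especially as the swim edge would be enriched for those cells and should give the wild-type band.

If that PCR is negative, consider a second flagellin gene, particularly in an undomesticated isolate or another Bacillus species. Whole-genome sequencing with long reads would reveal that or locate a displaced hag, and mass spectrometry of sheared filaments would identify the protein.

If you just need the mutant, set this clone aside and use two of the other three, once they test negative with the internal primers. Restoring motility with hag under its own promoter at amyE will confirm that their phenotype comes from the deletion.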